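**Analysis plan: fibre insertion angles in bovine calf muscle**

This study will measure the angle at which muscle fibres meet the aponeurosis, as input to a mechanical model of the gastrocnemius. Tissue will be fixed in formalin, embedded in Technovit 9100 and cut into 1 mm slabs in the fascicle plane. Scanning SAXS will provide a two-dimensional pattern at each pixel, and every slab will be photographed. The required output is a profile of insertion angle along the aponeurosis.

**Rationale.** Each direction must come from a signal verified in the embedded slab. With this preparation, collagen D-period peaks may be lost outright, whereas the myofibril (1,0) and (1,1) peaks remain at roughly 1.4 times native q. Native windows could thus return plausible angles from diffuse scattering that is wrongly attributed to those peaks. We will not infer survival from mechanical strength or from behaviour in ethanol alone.

**Controls.** Unprocessed tissue from the same muscle will establish whether lattice peaks were present initially. A piece taken out immediately before embedding will help place any loss. Because the expected changes are poorly replicated, we will first scan one slab at the planned thickness and exposure.

**Muscle direction.** Reference positions will be divided by 0.7, giving initial values near 0.25 and 0.43 nm⁻¹, and refined on summed equatorial sectors. Every pixel will be fitted with two Gaussians plus background, under wide limits on centre and width. We will require a position ratio near √3 and scattering perpendicular to the photographed fibres. The fibre direction will be the azimuth of maximum background-subtracted (1,0) intensity, rotated by 90°.

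**Aponeurosis direction.** Meridional profiles will be summed over the visible aponeurosis and examined at q = 2πn/D for D of about 64–67 nm. If peaks exist, the fifth and sixth orders will supply the direction, since the third may overlap muscle reflections. A high sixth-to-fifth intensity ratio will be flagged as possible dehydration. If there are no peaks, we will trace the aponeurosis on the registered photograph and use its local tangent. Missing peaks will not be treated as gaps or damage in the sheet.

**Reporting.** The insertion angle will be the acute angle between the two directions. Angles will be described as those of embedded tissue, and spacings, d = 2π/q, as altered by processing. Any collagen period needed for the model will come from tissue kept in formalin alone.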